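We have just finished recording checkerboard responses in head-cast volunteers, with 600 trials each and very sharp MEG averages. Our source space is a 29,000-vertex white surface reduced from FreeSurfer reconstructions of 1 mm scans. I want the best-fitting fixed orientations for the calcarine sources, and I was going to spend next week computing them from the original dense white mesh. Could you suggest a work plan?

Use the week to connect your white and pial surfaces instead. Dense-mesh normals sit only about 10° from those you have, while detectable differences start near 15°. White-to-pial vectors sit about 25° away and allow for columns that slant across the boundary, so they are the likely source of any gain.

First, exploit FreeSurfer's matching vertex numbers. Keep the same 29,000 indices and one triangulation for both surfaces, because reducing each separately scrambles the match.

Next, give each white vertex w the direction (p − w)/‖p − w‖, with p its pial match. Confirm that the mean change exceeds about 15°, with both sets pointing outward, and recalculate the lead fields.

Finally, run the same checkerboard averages through both models. Treat a free energy rise of more than 3 as an improvement and a fall of more than 3 as a deterioration, and use random-effects model comparison for the group. Recheck your calcarine peaks, as they may move by a centimeter or so. Keep this comparison in your report, since the approach has had little validation.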